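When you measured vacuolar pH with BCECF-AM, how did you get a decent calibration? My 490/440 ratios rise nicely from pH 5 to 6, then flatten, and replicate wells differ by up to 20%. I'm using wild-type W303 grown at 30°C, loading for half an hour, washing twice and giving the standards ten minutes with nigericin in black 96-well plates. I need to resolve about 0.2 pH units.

I'd first suspect that your standards aren't equilibrating. BCECF has a pKa near 7, so the curve should get steeper above pH 6. Ten minutes with nigericin alone is rarely enough in walled yeast, whose V-ATPase keeps acidifying the vacuole.

A standard calibration buffer contains 50 mM MES, 50 mM HEPES, 50 mM KCl, 50 mM NaCl, 200 mM ammonium acetate, 10 mM sodium azide and 10 mM 2-deoxyglucose, with 10 µM nigericin and 75 µM monensin added fresh. Ammonium acetate helps collapse the gradients, while azide and deoxyglucose deplete ATP. Prepare standards from pH 5 to 7 in steps of 0.25, adding azide after any acid adjustment, and check their final pH. Incubate at 30°C and read at 30 and 60 minutes to confirm that the ratios have settled.

The next possibility is detector saturation, as the 490 signal brightens with pH. To distinguish the two, read BCECF free acid in the same buffers at similar brightness. If that also flattens, lower the gain and keep it fixed. If it keeps rising, the problem is in the cells, so also check under the microscope that the dye is vacuolar.

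Your scatter may improve with equilibration, but a weak 440 signal and settling cells are common causes too. Load with about 50 µM BCECF-AM, use equal cell numbers and shake just before reading. Subtract unloaded-cell blanks at each wavelength before taking the ratio, aiming for a 440 signal at least five times background. Read experimental samples promptly after washing, because leaked dye reports the buffer's pH.

Resolving 0.2 units is realistic with four wells per sample, three independent cultures and a curve for each strain on the day. Try it first on cells clamped at pH 5.8 and 6.0. If your vacuoles sit near 5 or below, where BCECF responds weakly, carboxy-dichlorofluorescein diacetate is a better choice.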